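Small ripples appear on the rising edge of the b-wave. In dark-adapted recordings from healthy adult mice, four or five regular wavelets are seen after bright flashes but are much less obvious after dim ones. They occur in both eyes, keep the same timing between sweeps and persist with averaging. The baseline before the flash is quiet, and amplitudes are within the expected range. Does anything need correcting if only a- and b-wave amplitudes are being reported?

No, nothing needs correcting. Those are oscillatory potentials, a normal part of the ERG generated by inner retinal circuits, largely involving amacrine cells. In dark-adapted mice they typically appear as four to six wavelets at roughly 100 to 150 Hz and become prominent with brighter flashes. Mains interference would also show up in the baseline, and wouldn't grow with flash strength.

The only practical issue is that a wavelet near the peak can shift the b-wave cursor, so use one measurement rule throughout:

1. Measure the a-wave from the pre-flash baseline to the first negative trough, on the trace as recorded.
2. Measure the b-wave from that trough to the main positive peak, or from baseline when dim flashes produce no a-wave. Check automatic cursors, since they can land on an early wavelet.
3. If the wavelets make the peak ambiguous, apply a zero-phase low-pass filter at about 50 to 60 Hz to a copy and read the b-wave peak from that. Do this for every animal, and keep taking the a-wave trough from the original, because filtering blunts it.

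Filtered and unfiltered b-wave measurements are both accepted. Filtered values tend to be a little smaller, so match whatever you used for earlier cohorts and state it in the methods, along with the recording bandwidth.

Keep your acquisition settings as they are and save the raw traces. If you later want an inner retinal readout, a bandpass of about 75 to 300 Hz will extract the oscillatory potentials from these same recordings.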